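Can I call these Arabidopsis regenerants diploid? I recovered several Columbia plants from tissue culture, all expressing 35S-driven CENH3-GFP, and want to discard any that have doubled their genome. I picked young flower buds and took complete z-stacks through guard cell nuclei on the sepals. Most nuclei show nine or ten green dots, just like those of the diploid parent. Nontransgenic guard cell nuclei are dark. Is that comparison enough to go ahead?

Yes, score them as diploid. Bud age matters when you count male spores, because meiocytes, tetrads and young microspores carry a green autofluorescent dot resembling a centromere. That work calls for late uninucleate spores and a suitable promoter, such as WOX2. You imaged guard cells, which are somatic, and your negative control is dark. Ten dots fit a diploid, and nine usually means two have merged. If you ever switch to spores, check the timing against nontransgenic anthers, since it has not held equally well in every lab.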